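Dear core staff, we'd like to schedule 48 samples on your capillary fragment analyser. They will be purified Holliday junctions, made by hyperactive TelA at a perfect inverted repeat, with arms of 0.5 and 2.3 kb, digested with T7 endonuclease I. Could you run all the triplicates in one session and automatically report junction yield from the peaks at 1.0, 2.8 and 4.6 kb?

Fixed windows assume that a symmetric substrate will be cut just as an ordinary one is. If it receives additional cuts, perhaps because its strands look alike to the enzyme, most of the signal falls outside them.

Your windows cover only products with two arms, so the report would probably understate yield in every replicate.

On gels, this nuclease turns such TelA junctions mainly into single arms, even after short digests, and changing the site's centre isn't a reliable fix. We expect the same on our instrument, but would check before booking the batch. Please send one digested junction, the same material undigested, and digested unreacted linear substrate. We'll add windows at 0.5 and 2.3 kb. If both controls are empty there, we'll schedule the triplicates and count those two peaks along with your original three.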